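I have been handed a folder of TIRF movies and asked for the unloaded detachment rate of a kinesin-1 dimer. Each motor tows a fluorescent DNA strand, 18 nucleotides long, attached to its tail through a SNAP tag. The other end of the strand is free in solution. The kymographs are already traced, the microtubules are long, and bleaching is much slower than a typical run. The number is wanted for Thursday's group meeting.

I will fit an exponential to the durations above my detection cutoff and take the inverse of its time constant as the rate. Trailing DNA would worry me if it were kilobases long. Such cargo slows a detached motor's diffusion, probably letting it rebind unseen, so runs look longer despite negligible drag. This strand has only 18 nucleotides and is much smaller than the motor, so it hardly changes how quickly the motor escapes. The ordinary fit is appropriate, and I will report it with a bootstrap confidence interval and no cargo correction.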